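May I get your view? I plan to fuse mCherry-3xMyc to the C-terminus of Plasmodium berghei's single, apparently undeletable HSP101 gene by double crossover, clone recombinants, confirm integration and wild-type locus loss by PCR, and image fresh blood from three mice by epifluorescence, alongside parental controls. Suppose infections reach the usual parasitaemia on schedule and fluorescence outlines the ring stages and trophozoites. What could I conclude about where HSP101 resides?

My first reading is that HSP101 sits at the parasite's periphery in rings and trophozoites. An outline that is absent from the parental controls is what I'd expect for the parasitophorous vacuole, where HSP101 works in the PTEX complex to export proteins into the red cell.

What gives me pause is the tag. You're adding roughly 30 kDa to each subunit of a hexamer that has to dock onto its partners, so could you be imaging a broken protein in sick parasites? For that to be true, the parasites would need either another source of working HSP101 or some way to grow normally without it. But blood stages are haploid, there is only one gene, and it apparently can't be deleted. Once you've cloned the line and confirmed loss of the wild-type locus, all its HSP101 comes from the tagged gene. A seriously impaired or misplaced protein should then mean no clones, or infections that lag. Yours reach the usual parasitaemia on schedule, over repeated cycles that would compound any substantial defect. A subtle loss of efficiency could pass unnoticed, but the protein must be reaching the place where it does its job.

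So the straightforward reading holds. You could conclude that the fusion supports normal blood-stage growth, and that HSP101, expressed from its own promoter, resides at the parasite–host interface in live rings and trophozoites, consistent with the parasitophorous vacuole.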